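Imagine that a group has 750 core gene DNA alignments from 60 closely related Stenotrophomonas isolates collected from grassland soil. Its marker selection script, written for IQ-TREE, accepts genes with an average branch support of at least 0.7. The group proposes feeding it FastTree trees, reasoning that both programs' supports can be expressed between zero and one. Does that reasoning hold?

Each program estimates a tree and calculates its own supports. For a gene with n scored internal branches in the relevant tree, define Q = (sum of SH-aLRT values)/(100n) for IQ-TREE and F = (sum of SH-like values)/n for FastTree.

Write d = F − Q. Requiring F ≥ 0.7 then amounts to requiring Q ≥ 0.7 − d. Sharing a scale does not make d zero. In core genes like these, d can be large enough to raise retention from roughly half to nine in ten, so the reasoning fails.

The direct solution is to obtain Q using ModelFinder, `-fast` and SH-aLRT, apply 0.7, and check and report the fraction retained.

Using F requires measuring both scores for 30–50 genes. If decisions coincide, 0.7 transfers. If only the order is preserved, another threshold may reproduce the selection, subject to verification on other genes. If the order changes substantially, none can, because a threshold only cuts a ranked list. The group should keep IQ-TREE until it has confirmed matching choices.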